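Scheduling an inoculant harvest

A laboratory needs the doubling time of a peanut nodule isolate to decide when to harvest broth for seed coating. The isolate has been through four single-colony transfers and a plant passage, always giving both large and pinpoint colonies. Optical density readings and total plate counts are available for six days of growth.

Postpone the calculation, because these readings may chiefly track a fast-growing companion that cannot nodulate. Associated bacteria can stay together through both streaking and plant passage. Disperse one colony in buffered sodium deoxycholate by vortexing at top speed for five minutes. The treatment is only lightly tested, so use a dilute series and a detergent-free control to confirm that both types survive. Incubate dilution plates for at least a week. If the descendants breed true and have distinct fingerprints, test each for nodulation and schedule the harvest from new growth curves of the nodulating lines.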